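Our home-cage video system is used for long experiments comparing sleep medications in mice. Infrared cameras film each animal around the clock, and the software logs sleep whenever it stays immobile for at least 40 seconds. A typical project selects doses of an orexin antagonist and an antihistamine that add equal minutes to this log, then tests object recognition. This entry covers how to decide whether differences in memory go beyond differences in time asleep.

1. **Record EEG/EMG under every drug and vehicle before calling the doses matched.** Film the implanted subset at the same time, using the project's doses and dosing hour. The camera cannot distinguish sleep from motionless, sedated wakefulness, and an antihistamine may produce more of the latter than its comparator. Validation in untreated mice misses this, and neither larger groups nor vehicle subtraction repairs it.

2. **Balance treatment order and allow washout when reusing animals.** Otherwise, carryover or habituation can be mistaken for a drug effect.

3. **Score wake, NREM and REM by hour, and report each lighting phase separately.** Daily totals can hide a brief real gain followed by hours of quiet waking. Added immobility during the active phase suggests sedation, although its absence does not clear a drug.

4. **Work out the error for each treatment and phase.** Bias equals video sleep minus EEG sleep. True gain equals video gain minus (drug bias − vehicle bias). Modest errors matter because mice are awake for roughly half the day, so mislabeling another tenth of that time adds over an hour. Use your own values, since the evidence is sparse and no general correction exists.

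5. **Test the match on EEG total and NREM sleep.** Compare the drugs with each other, and require confidence intervals that exclude differences of consequence relative to the gain. Two drugs can both beat vehicle and still be far apart. If the test fails, choose new doses from EEG.

6. **Fit the claim to the result.** With a verified match, a memory difference suggests that time asleep is not sufficient to explain it, though depth may contribute. Without one, say only that memory differed at similar video estimates. Longer sleep, changed sleep structure and effects outside sleep are then all still possible.

7. **Keep using video for screening and undrugged mice.** Those uses do not depend on two drugs having equal scoring errors.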